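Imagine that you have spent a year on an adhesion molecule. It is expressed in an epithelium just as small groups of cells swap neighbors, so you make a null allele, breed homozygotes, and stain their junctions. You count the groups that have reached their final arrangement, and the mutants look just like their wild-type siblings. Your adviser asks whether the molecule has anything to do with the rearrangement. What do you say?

You say that cells can rearrange when all of them lack it, and that you have yet to test what happens when neighbors differ. Think of a tug-of-war. Weaken both teams equally and the same side may win. Weaken just one and you can reverse the result. Junctions also compete, and counting more homozygotes only repeats the first kind of contest.

So take that same allele and make small, marked clones by mitotic recombination. Clonal RNAi is another route. For every group, draw a map showing where each cell sits and whether it is mutant. Extend the map to the ring of cells around the group, because the molecule may work at that boundary even when you cannot detect it at the changing junction.

Now comes the decisive part. Put your maps into piles. Are the mutant cells giving up a contact, making a new one, or standing around the outside? Is one member of the pair mutant, or are both? Keep those piles apart, or the harmless arrangements will dilute the damaging ones.

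Wait until wild-type groups have finished, and give each group one of four outcomes: it kept the old junction, stopped at a four-way vertex, finished, or sorted abnormally. In each pile, divide the number that went wrong by the number you scored. Set that beside the fractions for entirely wild-type groups in the same tissue and for your homozygotes. If the failures gather in mixed piles, differences between neighbors probably matter. Then ask whether those positions agree with where the protein lies and with mosaics of its binding partner.

Be modest about the mechanism. The tug-of-war is an inference from two proteins in one tissue, where residual activity was possible. And disrupting a process with an artificial imbalance does not prove that a natural imbalance runs it. But if every pile is well filled and normal, you have earned a much firmer negative answer.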